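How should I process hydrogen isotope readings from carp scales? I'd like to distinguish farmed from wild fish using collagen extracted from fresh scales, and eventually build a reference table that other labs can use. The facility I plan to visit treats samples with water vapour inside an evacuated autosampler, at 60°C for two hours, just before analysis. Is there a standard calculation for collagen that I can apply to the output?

There is a standard equation, but you have to measure its key input:

δcorrected = (δobserved − f × δex) / (1 − f)

Here f is the share of hydrogen that exchanged, δex = α(δwater + 1000) − 1000, and α is the fractionation factor you declare.

It's tempting to look up f and use 17–25%. With the treatment you describe, though, gelatin from archaeological bone comes out near 6%. Mistaking that for 20% can put tens of per mil of error into a reference table. Results aren't uniform across labs, and fresh scales fall outside the material where the low value is known, so check what your collagen does at that facility.

Start with their usual settings and split every extract between two waters, say −200‰ and +800‰, allowing no air contact before measurement. Then f is the gap between the halves divided by 1000α. Supposing the gap were 90‰ and α were 1, f would be 0.09.

Also give a couple of extracts extra equilibration time. If f goes up, try prolonging it until the value holds steady. Build your table using each fish's measured f, and list the conditions beside it.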